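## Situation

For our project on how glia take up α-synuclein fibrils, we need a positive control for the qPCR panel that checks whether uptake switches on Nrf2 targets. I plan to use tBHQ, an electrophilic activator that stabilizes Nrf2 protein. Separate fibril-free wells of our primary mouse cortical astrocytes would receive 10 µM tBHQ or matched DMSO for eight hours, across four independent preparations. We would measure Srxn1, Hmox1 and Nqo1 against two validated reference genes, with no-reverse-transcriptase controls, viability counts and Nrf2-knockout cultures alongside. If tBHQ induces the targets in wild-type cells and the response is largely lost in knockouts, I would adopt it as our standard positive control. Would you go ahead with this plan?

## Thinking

Your control has to show that these cultures and this panel can report Nrf2 activation, so the useful question is whether it could fail or pass for the wrong reason.

A false failure could come from the dose or timing. From general knowledge of this system, astrocytes have a strong Nrf2 response, and 10 µM tBHQ is within the usual working range. Hmox1 tends to rise early and Nqo1 more slowly, but eight hours should catch both, along with Srxn1. They need not all be at their peaks. Culture in room oxygen could raise basal expression and compress the fold changes, but it is unlikely to abolish induction, and four independent preparations will show whether the window is dependable.

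A false pass could come from general stress, particularly for Hmox1, which responds to several other regulators. Your knockout cultures test that directly, while the other two targets and the viability counts help interpret any remaining response. Some residual Hmox1 induction would fit your criterion that the response be largely lost. Solvent effects, genomic DNA and unstable normalization are already addressed by matched DMSO, the no-reverse-transcriptase controls and the validated references. A few contaminating microglia could contribute signal, but that would not undermine a control for the same cultures you will use with fibrils.

The remaining possibility is a mismatch with the real experiment, since fibrils may activate Nrf2 more slowly or by another route. That would matter if tBHQ were meant to model uptake or set the fibril time point. Here it only needs to demonstrate that the transcripts rise detectably when Nrf2 is stabilized. Because it goes into separate wells, it also cannot alter the fibrils or their uptake. Nor does its action on Nrf2 protein pose a problem for qPCR, because you are measuring downstream targets.

None of these objections holds up against your design, and I am confident it is likely to work. Go ahead as written, and adopt tBHQ if you see the wild-type induction and knockout loss you describe.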